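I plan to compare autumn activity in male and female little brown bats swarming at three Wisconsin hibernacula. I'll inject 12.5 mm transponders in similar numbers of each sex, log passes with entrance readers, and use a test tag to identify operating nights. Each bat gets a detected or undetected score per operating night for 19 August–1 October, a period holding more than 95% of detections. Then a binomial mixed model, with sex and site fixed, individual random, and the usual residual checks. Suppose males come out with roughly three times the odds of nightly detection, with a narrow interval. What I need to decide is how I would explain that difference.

The obvious reading is that tagged males turn up at these entrances on more nights than tagged females. That fits swarming biology. Males can gain matings by returning repeatedly to places where females pass through, whereas females can mate in a few visits and spend other nights feeding or move on into hibernation.

The dates could undo this if the sexes keep different schedules. If females did much of their swarming before 19 August or after 1 October, I would be comparing the male peak with the edge of the female season. That would require a large amount of female activity outside the window, yet fewer than 5% of all detections fall there.

As a rough check, suppose detections track bat-nights and nightly probabilities are low enough that the odds ratio approximates a ratio of counts. Of every 100 detections, the 95 inside the window would split about 71 male to 24 female. Even if all five excluded detections were female, the split would become 71 to 29, or about 2.5 to one. That extreme case trims the difference but comes nowhere near removing it. Different peak dates within the window are also covered, because both sexes are scored over the same operating nights. The test tag keeps reader outages from counting as absences, and the individual random effect accounts for repeated records from frequent visitors.

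The straightforward reading therefore holds, and I will keep the window. I would report that males had about three times the odds of being detected on a given night during autumn swarming, allowing for site, and give the interval. I would describe this as more frequent attendance at the monitored entrances, with repeated male visits in search of mates as the likely explanation, although the readers record passage and do not observe mating itself.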